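Sluggish contractions in a lymphatic vessel bathed in extra sorbitol look like a pure response to osmolarity. In fact sorbitol slows them even when osmolarity is unchanged, possibly because the tissue metabolises it. The wider point for me is that a bulk additive's inertness has to be shown.

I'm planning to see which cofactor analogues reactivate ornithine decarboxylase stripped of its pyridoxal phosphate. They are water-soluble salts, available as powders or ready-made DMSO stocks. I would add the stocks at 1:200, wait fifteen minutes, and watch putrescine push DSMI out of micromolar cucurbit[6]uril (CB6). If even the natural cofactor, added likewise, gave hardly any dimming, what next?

I should first question whatever is most abundant and least examined, because numbers can compensate for weak affinity. In place of sorbitol I have 0.5% DMSO, about 70 mM. It would flatten even my positive control, tempting me to throw out good enzyme.

The specific trouble is that DMSO occupies CB6 at DSMI's expense. The signal halves near 0.056%, and only about a tenth would be left in any of my wells, vehicle controls included. Detection needs roughly 0.005% or less. I'll therefore dissolve the powders in water and repeat, checking each analogue without enzyme in case it too binds CB6. Those wells should stay bright, and drop clearly when given putrescine.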